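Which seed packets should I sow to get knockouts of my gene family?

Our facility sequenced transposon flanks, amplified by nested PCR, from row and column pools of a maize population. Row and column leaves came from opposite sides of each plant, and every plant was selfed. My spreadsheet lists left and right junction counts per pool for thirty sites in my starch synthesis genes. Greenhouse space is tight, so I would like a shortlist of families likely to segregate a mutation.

Best answer: Sow the families where a site exceeds background in exactly one row and one column, even if it is faint or has only one junction. Add the two ends together and judge background from unrelated pools. Shortlisting by abundance or paired junctions would lose good alleles, because PCR recovery varies enormously between junctions. It is fairly repeatable for one insertion, though, and detection on opposite sides of a plant points to a germinal event. A strong site on just one axis is probably somatic. Genotype the seedlings to confirm transmission.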